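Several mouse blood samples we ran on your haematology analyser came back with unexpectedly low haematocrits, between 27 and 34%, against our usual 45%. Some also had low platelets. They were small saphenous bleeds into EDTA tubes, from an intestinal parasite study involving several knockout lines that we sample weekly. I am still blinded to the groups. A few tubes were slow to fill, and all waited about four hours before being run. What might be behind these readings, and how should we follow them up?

Small clots from slow bleeds are my first suspicion, but real anaemia is quite possible, since intestinal bleeding in a susceptible knockout could lower both values. Four hours' delay can clump platelets but should not lower haematocrit that much.

1. Check affected mice today for pallor, weight loss and dark faeces, and involve the vet if present.
2. Inspect tubes for clots and smears for platelet clumps. Underfilled liquid EDTA tubes and poor remixing can also lower counts.
3. Review cumulative bleed volumes. If limits allow, collect free-flowing blood into dry EDTA, mix immediately and run promptly alongside a spun haematocrit. Normal results point to artefact.
4. If still low, pause bleeds and check reticulocytes and faecal occult blood.

Have an unblinded colleague compare the readings with genotype and infection day before excluding any. If the parasite is H. polygyrus, have them check any CCR2 knockouts first, as these can bleed fatally into the gut when larvae emerge around days 7 to 9.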